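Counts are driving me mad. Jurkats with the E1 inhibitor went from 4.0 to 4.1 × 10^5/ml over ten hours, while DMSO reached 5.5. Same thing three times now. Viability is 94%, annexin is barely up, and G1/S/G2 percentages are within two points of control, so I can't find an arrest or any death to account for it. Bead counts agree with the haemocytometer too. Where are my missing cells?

Your missing cells were most likely never born. If the inhibitor slows or stops every phase about equally, the percentages stay put while the count stays flat. That is plausible for ubiquitin E1 inhibition, since progress through much of the cycle depends on ubiquitination. Your control is doubling in about 22 hours, so a block at just one point should have visibly shifted the profile by ten.

The quickest test is a nocodazole trap. Run DMSO and inhibitor, each with and without about 100 ng/ml nocodazole, and measure DNA content and phospho-histone H3 at zero, five and ten hours. With nocodazole alone, G1 should drain and mitotic cells accumulate. If the inhibitor has frozen the cycle, its profile will barely move even with nocodazole, while a partial shift means slowing. Phospho-H3 also separates G2 from mitosis, which your histograms can't.

Alongside that, give separate aliquots 10 µM EdU for the last 30 minutes. I'd expect cells with S-phase DNA content but much weaker incorporation, so compare intensity as well as percentage positive. If the result is ambiguous, label with EdU before adding the drug, wash it out, and follow whether the labelled cells reach 4N and return to G1.

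The less likely alternative is continued division balanced by loss. That would require about 1.4 × 10^5 cells per ml to vanish with hardly any annexin signal, so I'd only pursue it if the trap shows normal cycling. In that case, look for clumps or cells stuck to the plastic, which both counting methods would miss, then check ungated events for debris and see whether 20 µM Q-VD-OPh restores the count.

Save a pellet to confirm loss of ubiquitin conjugates by western, and carry one flask on to 24 hours, since stasis at ten hours may well turn into apoptosis later. There's no need to repeat the counts themselves, as two methods and three experiments already agree.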